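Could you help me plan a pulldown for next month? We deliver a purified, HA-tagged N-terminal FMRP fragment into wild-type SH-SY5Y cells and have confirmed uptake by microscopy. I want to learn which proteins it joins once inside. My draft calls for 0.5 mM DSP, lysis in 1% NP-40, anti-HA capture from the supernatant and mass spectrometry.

Change your provisional dose to 10 µM. At 0.5 mM, expect much of the fragment to pellet before it meets the beads, probably because DSP links its RNA-protein assemblies together. The lower dose has little validation across cell types, so run this pilot first.

1. Make fresh 10 mM DSP (4.04 mg/mL) in dry DMSO. Prepare 100× stocks for final doses of 0, 0.5, 1, 5, 10, 25, 50 and 100 µM. Stopping at 50 µM on the way down could miss the window.
2. Treat washed cells in PBS for 30 minutes at room temperature, then add Tris, pH 7.5, to 20 mM for 15 minutes.
3. Lyse and spin, saving both fractions. Probe equal cell equivalents for HA and endogenous FMRP under reducing conditions.
4. Plot pellet signal over supernatant signal. Use the last dose before either curve clearly rises above the untreated level.
5. Check for crosslinked species on a non-reducing gel, and see whether partner recovery beats an uncrosslinked pulldown.

Keep DSP per cell unchanged when scaling up. Once bait enrichment is confirmed, submit at least three replicates with equally crosslinked, fragment-free controls.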